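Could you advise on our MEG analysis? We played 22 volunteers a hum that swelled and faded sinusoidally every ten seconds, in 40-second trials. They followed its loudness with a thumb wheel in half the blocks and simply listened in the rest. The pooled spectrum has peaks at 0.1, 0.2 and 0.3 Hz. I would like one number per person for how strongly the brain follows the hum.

Most people would start by adding the three peaks. However, continuous rating can add power at 0.2 and 0.3 Hz while barely changing 0.1 Hz, so that total could mostly measure the wheel task. Score 0.1 Hz alone.

First remove any brief responses to each swell, because their repetition mimics an oscillation. In every trial s0, take a 0.5-second moving mean to get s1. Pass s1 through a 2-second median filter and a Gaussian (1-second full width at half maximum) to get s2. Keep s0 − s1 + s2.

At predefined sensors, Fourier transform each full trial and average log power, L, within each block type. Your score is L(0.1) − [L(0.075) + L(0.125)]/2.

Check that scores exceed zero across volunteers and that intertrial phase coherence beats a random-phase null. Cleaned responses to sound may fail, in which case report no reliable response.

Admit a harmonic only if it persists in the listening blocks, and estimate it there. The evidence is limited and comes from EEG, so compare your block types at each frequency.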